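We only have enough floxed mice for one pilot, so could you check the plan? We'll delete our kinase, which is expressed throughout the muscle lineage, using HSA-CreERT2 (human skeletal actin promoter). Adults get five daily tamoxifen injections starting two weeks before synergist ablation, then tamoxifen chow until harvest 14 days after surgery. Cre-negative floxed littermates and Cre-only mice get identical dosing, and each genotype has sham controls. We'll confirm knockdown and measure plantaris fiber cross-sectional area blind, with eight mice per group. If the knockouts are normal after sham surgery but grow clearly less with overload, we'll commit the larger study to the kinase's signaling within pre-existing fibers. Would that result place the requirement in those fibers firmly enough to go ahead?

The readout is the size of the fibers present at harvest, so attributing a deficit to pre-existing fibers depends on which cells have lost the kinase by then. Tamoxifen can affect feeding and muscle growth, but identical dosing covers that. Cre-only mice cover Cre toxicity, and the shams would expose baseline atrophy. Eight mice per group, scored blind, is reasonable for the clear difference being sought.

The remaining issue is whether HSA confines deletion to existing fibers. In resting muscle it essentially does, because quiescent satellite cells do not express skeletal actin. Synergist ablation, however, drives their progeny to differentiate, fuse with fibers and sometimes form new ones. The promoter switches on during differentiation, and the chow keeps tamoxifen available at exactly that time. Since the kinase is expressed throughout the lineage, it could also be lost from differentiating cells and nascent myotubes, although findings on such deletion vary between laboratories.

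That could produce the very result proposed as decisive. A defect in late differentiation, fusion or new fiber growth would leave shams normal, because they recruit few satellite cells, yet reduce mean fiber area after overload. Residual protein might carry those cells through fusion, but its lifetime is not given, and confirming knockdown in whole muscle would not distinguish the explanations.

Restricting tamoxifen to the period before surgery separates them. The cost is that incoming nuclei will carry intact alleles and may partly restore the kinase, so normal growth would be inconclusive. A clear deficit, however, would point to the fibers that existed before overload, and that is the result on which the larger study depends. The present schedule leaves only about nine days after the last injection, which risks lingering active metabolites.

As written, the pilot would not place the requirement firmly enough. Omit the chow and give the five injections earlier, allowing about four weeks of washout before surgery, with the groups otherwise unchanged. If the knockouts then have normal sham muscles and clearly blunted growth, commit to the larger study.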